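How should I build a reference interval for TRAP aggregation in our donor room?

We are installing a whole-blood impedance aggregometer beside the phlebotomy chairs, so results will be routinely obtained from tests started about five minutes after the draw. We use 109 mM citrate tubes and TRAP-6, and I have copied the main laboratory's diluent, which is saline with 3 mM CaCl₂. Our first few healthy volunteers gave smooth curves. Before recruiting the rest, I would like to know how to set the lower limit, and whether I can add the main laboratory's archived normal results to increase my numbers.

**Best answer:** Settle the diluent before recruiting, because your limit will only hold for the conditions that produced it. Calcium boosts aggregation in citrated blood that has rested, but at five minutes the TRAP response with calcium is roughly 30% below its rested level. The plain-saline response is already full, so it appears to be the larger one. Reference values from rested, recalcified blood could therefore make your healthy donors look abnormal.

1. Plan on plain 154 mM NaCl for five-minute testing.
2. Confirm this locally, since the evidence is limited to healthy adults. Split blood from several donors and run both diluents in parallel at five and 30 minutes. Calculate the mean paired difference and its confidence interval at each time.
3. Fix the diluent and delay, and log every sample's actual delay. The crossover between five and 30 minutes is unknown.
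4. Collect fresh reference data, conventionally from at least 120 people, and take the 2.5th and 97.5th percentiles.

Leave out archived or pilot results obtained with a different tube, diluent or delay.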